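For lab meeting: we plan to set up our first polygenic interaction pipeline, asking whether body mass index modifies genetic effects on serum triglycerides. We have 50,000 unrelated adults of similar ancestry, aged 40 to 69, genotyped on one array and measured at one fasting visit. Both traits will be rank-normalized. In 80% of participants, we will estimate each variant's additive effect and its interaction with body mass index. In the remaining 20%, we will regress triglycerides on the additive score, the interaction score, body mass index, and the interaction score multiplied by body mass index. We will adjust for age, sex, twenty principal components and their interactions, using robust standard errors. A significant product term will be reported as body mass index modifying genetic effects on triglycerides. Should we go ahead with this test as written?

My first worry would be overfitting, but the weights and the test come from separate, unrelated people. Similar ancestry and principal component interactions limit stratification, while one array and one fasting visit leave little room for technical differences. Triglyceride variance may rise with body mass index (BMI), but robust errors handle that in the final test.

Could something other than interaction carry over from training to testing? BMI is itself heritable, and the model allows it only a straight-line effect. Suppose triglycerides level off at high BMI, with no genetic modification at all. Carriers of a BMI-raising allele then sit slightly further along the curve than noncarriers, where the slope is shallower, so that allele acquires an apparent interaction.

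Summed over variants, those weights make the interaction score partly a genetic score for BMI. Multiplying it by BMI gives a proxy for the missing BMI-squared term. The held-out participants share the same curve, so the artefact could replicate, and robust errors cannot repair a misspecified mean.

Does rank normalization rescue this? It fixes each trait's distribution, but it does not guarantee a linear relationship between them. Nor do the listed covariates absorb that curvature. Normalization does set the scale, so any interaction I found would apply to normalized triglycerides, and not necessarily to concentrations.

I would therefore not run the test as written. Would modelling the curve be enough? Only if I have the direction right, and so far I have simply assumed it. If triglycerides change how genes affect BMI, part of each measured BMI is genotype multiplied by triglycerides. Those variants would earn interaction weights, and the final product would hold a squared genetic value multiplied by the outcome itself. I would be predicting triglycerides from triglycerides, just as successfully in held-out people.

What could represent BMI without containing the outcome? Its additive polygenic score could, because in the test set it is calculated from genotypes alone. I would estimate its weights in the training set and test the interaction score multiplied by this BMI score, leaving measured BMI, its curve and the other scores as main effects. I would then rerun the pipeline with BMI as outcome and triglycerides as exposure, halving the significance threshold.

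My one check would be to simulate no interaction and each direction in turn on your genotypes, since a weak score could leave either test underpowered. I am confident this addresses a real loophole, but even a clear asymmetry would only support a direction and would not identify a causal effect.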